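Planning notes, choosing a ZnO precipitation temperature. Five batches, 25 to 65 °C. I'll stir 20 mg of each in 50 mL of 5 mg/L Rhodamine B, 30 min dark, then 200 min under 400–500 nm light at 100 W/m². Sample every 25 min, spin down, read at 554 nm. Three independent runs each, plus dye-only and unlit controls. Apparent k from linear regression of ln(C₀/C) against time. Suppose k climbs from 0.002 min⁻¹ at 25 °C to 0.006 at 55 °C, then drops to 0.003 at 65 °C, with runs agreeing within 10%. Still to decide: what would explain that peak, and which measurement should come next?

The likeliest explanation is a trade-off: warmer precipitation improves crystallinity and reduces recombination, while by 65 °C growth or aggregation costs surface area. Measure BET surface area on all five batches next, and use 55 °C as the working choice.

Could leftover absorbance from particles or dye intermediates have created the peak? The rates imply about 67%, 30% and 55% of the dye remaining at 200 minutes for 25, 55 and 65 °C. Starting from an absorbance of roughly 1, even a background of 0.05 would lower the best k by only about 10%. The readings stay well above that floor, and neither this nor the run scatter could erase a twofold to threefold lead.

If k divided by surface area is roughly constant, area explains the peak. If 55 °C still stands out, follow with XRD, diffuse reflectance and photoluminescence. ZnO absorbs mainly below about 390 nm, so activity under this lamp depends on defect absorption or dye sensitization, and either could vary with precipitation temperature.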